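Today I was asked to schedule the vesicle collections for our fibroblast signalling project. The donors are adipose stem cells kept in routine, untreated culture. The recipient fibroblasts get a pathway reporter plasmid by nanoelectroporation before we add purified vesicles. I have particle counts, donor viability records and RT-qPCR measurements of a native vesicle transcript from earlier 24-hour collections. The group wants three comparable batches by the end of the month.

Measurements like these come from donor cells shedding vesicles as they grow, with some of their own RNA inside. A day's medium pools that output, and dividing transcript copies by particle number gives its average content.

Would that average hide anything important to my schedule? It could if the donors had just been nanoelectroporated with a plasmid. In that case, vesicle mRNA can peak around eight hours and fall away while expression and secretion remain high, and I would need early fractions to choose a window. In our experiment, though, the pulses go to the fibroblasts. The cells making the vesicles are untreated, so they have no poration response for me to time.

I'll book three ordinary 24-hour collections, matching passage, seeding density and medium volume. For each, I'll record viability, purify the small vesicles, and measure particles and transcript copies to check that the batches agree. The fibroblasts will get the same recovery period before every dosing, with vehicle wells alongside. The existing collection schedule stands.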